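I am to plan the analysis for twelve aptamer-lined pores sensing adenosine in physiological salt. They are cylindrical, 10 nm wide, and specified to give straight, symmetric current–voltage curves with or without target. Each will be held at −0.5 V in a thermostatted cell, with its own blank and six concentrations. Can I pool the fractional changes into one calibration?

Temperature drift is the obvious worry, but the thermostat covers that.

What makes me pause is reading at a single setting when binding may change two properties at once, since their contributions could offset each other there. In a conical aptamer pore, contraction packs charge more densely and strengthens rectification, the preference for one current direction. It probably slows ions too. The two roughly cancel on the high-current branch, so those sensors are read on the low one.

But that difference between polarities requires a pore that rectifies. Mine conduct equally in both directions, bound or unbound, so the fractional change at +0.5 V must equal that at −0.5 V. Reversing the bias could reveal nothing more.

I'll keep −0.5 V, normalise each pore to its blank, and fit the pooled curve with the pore as the unit of replication.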